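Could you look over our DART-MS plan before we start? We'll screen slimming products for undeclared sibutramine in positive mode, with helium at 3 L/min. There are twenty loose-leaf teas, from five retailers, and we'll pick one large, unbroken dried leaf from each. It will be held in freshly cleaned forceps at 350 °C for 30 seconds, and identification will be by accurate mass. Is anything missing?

Look at what else could cross the gap besides vapour. You have a dry, breakable material fully exposed to heated gas that is heading into the instrument. In any such arrangement, the flow can strip off solids and deposit them further on, where they become a lingering second sample.

In your case, specks from an adulterated tea could sit in the inlet and supply sibutramine ions while you measure an honest product. Cleaning the forceps won't remove them, and accurate mass won't expose the mistake, because the compound really is sibutramine. You could accuse the wrong retailer.

People expect this from powders, but an unbroken dried leaf can also scorch and shed. Enclose yours in filter paper, which keeps the solids in, lets desorbed compounds through and probably spreads the heat. Wear gloves, fold a 7 cm cellulose disc in half twice, and place 10 mg of leaf at the tip. Clamp it without staples or glue, and fix the tip on the central gas axis, with the source 3 cm from the inlet. Keep your temperature and time, with the grid at 50 V.

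Expect some loss of sensitivity, so check in triplicate that a representative positive gives signal-to-noise above 3. Begin with an empty cone, and after each strong sample run another and inspect the interface for particles.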